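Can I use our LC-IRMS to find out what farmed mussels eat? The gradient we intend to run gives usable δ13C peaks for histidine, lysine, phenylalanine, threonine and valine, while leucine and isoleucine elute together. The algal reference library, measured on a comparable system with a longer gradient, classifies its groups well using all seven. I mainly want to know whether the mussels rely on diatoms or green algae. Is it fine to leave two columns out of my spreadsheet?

Test that first. Losing isoleucine alone blurs diatoms and prasinophytes in one culture library, and the classifier still hands out labels. Whatever the reason for that overlap, you need the same check. Fit your library with seven amino acids, then with your five, centring each sample by subtracting its mean over the panel being fitted. Compare cross-validated errors between diatoms and green algae specifically, as a good overall score can conceal their confusion. Keep your gradient if that pair stays distinct. If it doesn't, resolve the merged peaks before running the mussels.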